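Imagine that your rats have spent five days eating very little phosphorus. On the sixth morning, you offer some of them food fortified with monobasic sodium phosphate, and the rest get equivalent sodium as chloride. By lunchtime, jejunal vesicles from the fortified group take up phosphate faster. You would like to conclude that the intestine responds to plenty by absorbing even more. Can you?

You cannot yet, because you also fed them acid, and your control covered only sodium. Supply the phosphate as roughly three moles of dibasic salt to two of monobasic, aiming for pH 7.2. Slurry both foods identically, adjust until their readings agree, and balance the cations. With matched food, this surprising rise has failed to reappear. Acidity isn't the proven cause, though, as the data are few and laboratories conflict. Test it by feeding low, acidic and matched diets simultaneously, and give phosphate the credit only if both supplements increase uptake.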